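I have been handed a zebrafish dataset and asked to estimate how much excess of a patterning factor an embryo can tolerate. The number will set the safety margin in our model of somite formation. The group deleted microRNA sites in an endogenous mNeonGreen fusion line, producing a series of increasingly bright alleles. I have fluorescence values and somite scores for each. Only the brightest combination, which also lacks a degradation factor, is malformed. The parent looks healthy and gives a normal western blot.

I could plot defects against brightness and read off the threshold, but that would describe tolerance of the fusion. If the tag weakens each molecule, our model will overstate the margin. Healthy parents show only that activity suffices for development, and the blot shows only abundance. The malformed combination cannot reassure me either, since a huge excess can overwhelm a modest weakness.

I therefore need the identical deletions made in untagged fish. That means fresh injections, because the tag and sites are too close to separate by crossing. I will keep both parents as controls.

For each allele, my horizontal coordinate will be tagged mutant fluorescence divided by tagged parent fluorescence, both background-subtracted and matched for stage and tissue. My vertical coordinate will be the graded somite score of its untagged counterpart. Before pairing them, I will confirm by RT-qPCR that the edit changes mRNA similarly in both backgrounds.

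I don't know that this tag interferes, as the evidence for such masking is narrow. Scoring moderate alleles side by side will tell me. Until then, the margin stays provisional.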